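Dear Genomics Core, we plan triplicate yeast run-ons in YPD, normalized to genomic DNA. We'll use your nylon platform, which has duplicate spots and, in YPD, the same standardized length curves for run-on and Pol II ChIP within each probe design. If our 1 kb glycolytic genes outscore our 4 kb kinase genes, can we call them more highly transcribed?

Your gene sets are unequal in size, and an assay sensitive to size can present that inequality as biology. Yeast run-on can do this by falling with ORF length more steeply than ChIP, despite genomic DNA normalization. Short genes then gain rank unfairly, and the difference between the curves has to be subtracted for each probe design.

That requires a gap between the curves, however, and for this platform and medium they coincide. There is nothing to subtract. Normalize and average as planned. If the difference holds across your triplicates, you can report higher nascent transcription of the glycolytic genes, under the usual assumption of uniform elongation speed.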